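Reverse transcription assays measure how much DNA permeabilized mouse leukemia virus particles copy from their RNA. Judging the reaction by surviving cores overrates it, since some additives keep cores whole without restoring full synthesis. Nobody knows why.

Watching actin cones move along fly sperm bundles similarly overrates sperm separation. Cones can make the journey while leaving sperm without their own membranes, which takes electron microscopy to see. In each, machinery looks sound while its task goes undone.

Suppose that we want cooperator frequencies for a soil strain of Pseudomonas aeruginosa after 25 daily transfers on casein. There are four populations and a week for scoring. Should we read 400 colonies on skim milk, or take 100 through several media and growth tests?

The larger survey inspects one component, so failures elsewhere would count as successes.

| Case | Reassuring sign | Actual task |
|---|---|---|
| Virus | Whole core | Making DNA |
| Fly | Moving cone | Enclosing sperm |
| Bacterium | Halo | Feeding on casein |

In the laboratory strain PAO1, halos overstate cooperation. Its rpoS mutants clear milk normally, cheat on a secreted aminopeptidase and can reach 25%. For the soil strain this is only a suspicion, but it justifies the second option.

Add ammonium-free M9 plates with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate, on which PAO1 rpoS mutants generally fail to grow in 24 hours at 37°C. This proxy is unexplained, so revalidate it. Sequence rpoS in halo-formers that pass and that fail, and test both kinds on casein for poor growth alone and an advantage at 1:99 against a cooperator.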